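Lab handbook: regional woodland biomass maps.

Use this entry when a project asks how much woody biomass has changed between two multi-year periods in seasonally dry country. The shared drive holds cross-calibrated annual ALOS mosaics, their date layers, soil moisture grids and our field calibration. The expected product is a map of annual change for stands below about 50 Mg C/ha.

1. Calculate annual percentage backscatter change for every early–late year pair, because differencing exposes path stripes. Moisture correction can leave these behind, probably partly owing to the provider's earlier adjustments.
2. Divide the maps by acquisition interval, which isolates path combinations.
3. In overlapping windows several paths wide, flag combinations outside the 10th–90th percentiles for either outer change quartile or wooded fraction above median change. Real clearing barely moves such broad statistics.
4. Mask areas flagged in most windows, then composite each period with years weighted by surviving pairs, so suspect acquisitions contribute least.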